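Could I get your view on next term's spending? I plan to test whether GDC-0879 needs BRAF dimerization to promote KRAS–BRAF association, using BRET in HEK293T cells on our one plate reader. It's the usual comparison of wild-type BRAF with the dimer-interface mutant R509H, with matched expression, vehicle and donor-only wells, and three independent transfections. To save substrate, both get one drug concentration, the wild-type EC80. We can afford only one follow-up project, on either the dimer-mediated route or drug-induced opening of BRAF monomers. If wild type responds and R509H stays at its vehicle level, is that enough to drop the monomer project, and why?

Let's start with what a flat R509H signal could mean. Matched expression makes a shortage of protein unlikely, donor-only wells account for bleed-through, and three transfections guard against a one-off failure. The wild-type response tells us that the drug enters cells and the assay works. Residual dimerization of R509H would tend to preserve a response, so it would mainly complicate a positive result.

Next the drug has to occupy BRAF, and we have chosen its concentration using wild type alone. GDC-0879 prefers the active-like kinase conformation with the αC helix in, which dimerization stabilizes. Binding and dimerization therefore favour each other, and weakening the interface can weaken drug binding. Our mutant could be perfectly able to open and engage KRAS once occupied, yet carry little drug at this concentration.

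We can estimate how much that matters. For a simple saturation curve, the EC80 is four times the EC50. A tenfold loss of potency leaves us at about 29% of the maximal response, and a thirtyfold loss at about 12%. We don't know the actual shift, but either could disappear into BRET noise if monomers also have a smaller maximal signal. A true need for dimers and a less drug-sensitive monomer route can thus give us the same result, while pointing to different projects.

So that result would not be enough, because we would run a real risk of dropping the monomer project through underdosing. We should first spend a few plates' worth of substrate on full dose–response curves for both constructs, going as high as solubility and the donor-only signal allow. If R509H rises at higher doses, the monomer route remains open, though residual dimers could contribute. If it stays flat, we confirm that the drug binds it in cells at the top dose, for example by thermal shift, and then fund the dimer project.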